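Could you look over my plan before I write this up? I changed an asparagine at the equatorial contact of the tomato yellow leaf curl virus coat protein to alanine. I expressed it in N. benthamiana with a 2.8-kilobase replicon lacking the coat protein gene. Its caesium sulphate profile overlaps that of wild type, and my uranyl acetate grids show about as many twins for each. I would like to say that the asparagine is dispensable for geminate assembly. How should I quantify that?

Hold that claim until you have examined how the twins join. Your DNA is full length, so even a completely defective interface could leave abundant doubles, meaning two distinct isometric shells side by side. Their protein-to-DNA ratio lets them band normally.

1. Use identically expressed and handled wild type, as doubles appear fragile.

2. Define the classes on that control, then score blind. A geminate (G) must have a straight seam across its entire width. A double (D) has two rounded contours and no such seam. Record singles (I) and unclear cases separately.

3. Give both G/(G + D + I) and G/(G + D). If you find no geminates in n particles, state an approximate 95% upper bound of 3/n.

4. The scheme has not been validated, so check uncertain seams using class averages against a known geminate structure, or by cryo-EM.

5. Repeat with half-length DNA. Singles alone suggest a defect if wild type makes geminates.

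True geminates at wild-type frequency would show that your substitution is tolerated. Only doubles and singles would mean that it spares shell formation but disrupts the interface.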